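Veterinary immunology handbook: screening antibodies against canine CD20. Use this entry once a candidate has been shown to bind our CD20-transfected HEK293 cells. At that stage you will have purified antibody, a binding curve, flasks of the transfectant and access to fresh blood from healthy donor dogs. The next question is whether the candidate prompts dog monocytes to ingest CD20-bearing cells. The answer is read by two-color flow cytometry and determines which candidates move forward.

1. **Use primary dog B cells as the starting target.** This choice matters most. The transfectant is handy, but a monocyte has to fit around whatever it ingests. A bulky line may stay at background at every dose, making a useful antibody appear worthless. Blood lymphocytes are smaller than monocytes and are the safer option.

2. **Validate any line before believing a negative from it.** The concern comes from human T-cell targets, where size is a likely but unconfirmed explanation and laboratories report differing outcomes. Check it in dogs by offering both targets to the same monocytes with an antibody known to work. Bead uptake cannot stand in for this comparison.

3. **Enrich the B cells by negative selection and dye them.** This keeps selection antibodies off their surface. Confirm that the candidate binds these cells too.

4. **Coat 30,000 targets per well for 30 minutes at 37°C.** Try 0.05–1 µg/mL initially. Add wells with a matched irrelevant antibody and wells with none, because some uptake happens regardless of specificity.

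5. **Mix in 90,000 monocytes labeled in another color, and leave for three hours.** Whole-cell uptake can take a couple of hours to emerge. These are starting values from a human assay, so refine them with a titration and time course.

6. **Wash, stain a separate B-cell surface marker such as CD21, and fix.** A swallowed cell is hidden from the stain, whereas one clinging to the outside remains exposed.

7. **Position the target-dye gate using the wells without antibody.** Count monocytes that have target dye but lack the surface marker. View some under a microscope, since nibbled fragments can also transfer dye.

8. **Subtract the background.** Specific uptake is the percentage of positive monocytes with the candidate minus the percentage with irrelevant antibody. Advance candidates that show a reproducible, dose-dependent rise on primary cells, even if the transfectant shows none.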